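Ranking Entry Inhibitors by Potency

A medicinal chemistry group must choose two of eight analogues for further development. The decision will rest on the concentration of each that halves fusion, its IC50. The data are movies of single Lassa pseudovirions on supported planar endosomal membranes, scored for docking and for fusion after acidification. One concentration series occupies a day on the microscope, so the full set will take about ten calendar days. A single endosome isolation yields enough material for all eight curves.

Most workers would begin by freezing one aliquot per analogue at −80 °C, hoping to give every curve identical starting material. This can cost them the whole isolation. Endosomes must spread into a bilayer capable of fusion, and after thawing they can form irregular membranes on which particles dock as usual but fail to fuse. The mechanism is unsettled. Without fusion in the untreated sample, there is no IC50 to measure.

The stock should instead be held at 4 °C, where it remains usable for up to two weeks and loses roughly 25% of its fusion permissiveness.

1. Agree on refrigeration with the person doing the isolation before it starts.
2. Fit all curves within two weeks, preparing membranes as required. Plan further isolations for overruns and biological replicates.
3. With fresh material, verify a smooth membrane and measure baseline efficiency, E = number fused / number docked.
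4. Repeat the inspection and a vehicle fusion measurement each day. Docking alone never qualifies a membrane. When vehicle fusion collapses despite good docking, examine the membrane and look for accidental freezing.
5. At each concentration, compute inhibition = 1 − (E treated / E vehicle), with both values from the same day and isolation. Fit these values against concentration to obtain the IC50.
6. Divide the desired number of control fusion events by the current vehicle efficiency to find how many docked particles to record. A 25% decline raises this count by about one-third. Replace a stock that declines much further.

The daily control protects the ranking. Measured against the first day's baseline, the last analogue could appear about 25% inhibitory at doses that do nothing, making it seem too potent.

These storage expectations rest on narrow evidence and justify neither a fixed correction nor an assumed linear decay. A laboratory that must freeze should first check a small portion for appearance and fusion alongside unfrozen endosomes from the same batch.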